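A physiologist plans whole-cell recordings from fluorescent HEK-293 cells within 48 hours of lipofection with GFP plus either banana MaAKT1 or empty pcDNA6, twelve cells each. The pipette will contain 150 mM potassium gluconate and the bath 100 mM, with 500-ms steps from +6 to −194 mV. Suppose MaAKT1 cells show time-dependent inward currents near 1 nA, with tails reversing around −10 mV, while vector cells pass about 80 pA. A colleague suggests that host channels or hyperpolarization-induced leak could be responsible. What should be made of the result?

Your amplifier records any charge crossing the membrane or seal, so it helps to ask what you would see if MaAKT1 did nothing. Those cells should then resemble the vector cells, which had the same lipofection, GFP, solutions and voltage steps. Host channels and pulse damage together give about 80 pA there, and would have to grow more than tenfold, specifically with MaAKT1, to explain 1 nA.

Leak deserves consideration because −194 mV is hard on a membrane. However, seal leak is essentially instantaneous and linear, while breakdown tends to be erratic and should affect both groups. Reproducible time-dependent activation followed by tails indicates gating. Your calculated potassium equilibrium potential is about −10 mV, matching the reversal, whereas an indiscriminate leak would reverse near zero. That small separation is only supporting evidence, since junction potentials can be similar in size and a nonselective cation channel would also reverse near −10 mV in these solutions.

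Expressing a foreign membrane protein could also induce a host conductance that empty vector does not. But gluconate leaves little substrate for chloride channels, and a large, slowly activating inward cation current would be unusual in HEK-293 cells while being just what an AKT1 channel should produce.

I would read this as functional expression of MaAKT1, giving a hyperpolarization-activated inward current carried by potassium. Your colleague's alternatives are unlikely to account for more than the small background. To establish selectivity, replace bath potassium with sodium down to 10 mM, which should move the reversal towards −69 mV.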